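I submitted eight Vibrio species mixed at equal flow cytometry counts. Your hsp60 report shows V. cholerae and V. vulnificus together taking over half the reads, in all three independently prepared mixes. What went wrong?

Your mixes are probably fine. Those two species total 25% of the cells, but Vibrio hsp60 sequencing can roughly double their share, and agreement across three mixes fits that systematic bias. Both carry hsp60 on each of their two chromosomes, which may contribute. Degenerate hsp60 primers also match some species better than others, and small advantages compound over the cycles.

Other things could add to the skew. Fast-growing vibrios carry several partly replicated chromosomes, and clumps count as single cytometry events. Extraction recovery can also differ. Less likely, reads from the other species were discarded or misassigned during analysis.

Check that last possibility first because it's free: map the raw reads against your eight strains' hsp60 sequences, adding any missing references to the database and summing copies within species. Check their genomes for hsp60 copy number and primer mismatches too, especially near the 3′ ends.

To separate the causes, extract each strain separately, mix equal genome copies, and sequence that beside an original extract. If both are skewed beyond what hsp60 copy number predicts, amplification is contributing, so try five fewer cycles, annealing 2 to 4 °C lower, or primer variants covering the mismatches. None of these removes a copy number effect. If only the original is skewed, remake it from well-dispersed, early stationary phase cultures and check DNA yield per cell.

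Expect some bias to persist, and don't just halve those species' reads, since that ignores amplification differences. Your mixes can supply correction factors (read share divided by cell share) for these eight species. Divide sample read shares by these and rescale to 100%, validating on a separate, uneven mix. Use species-specific qPCR where you need firm numbers.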